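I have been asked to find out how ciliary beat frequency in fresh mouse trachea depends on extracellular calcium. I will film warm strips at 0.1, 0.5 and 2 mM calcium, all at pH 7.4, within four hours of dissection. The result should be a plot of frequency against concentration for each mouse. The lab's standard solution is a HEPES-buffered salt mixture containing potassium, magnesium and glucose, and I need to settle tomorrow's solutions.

My first thought is whether I need all those ingredients. If I only wanted the frequency of warm mouse trachea within twelve hours, I could use 150 mM NaCl and 4.15 mM KCl, with 10 mM glucose for anything past two hours. Beating stops in plain saline, but early evidence puts that simple mixture on a par with complete medium in a small, static bath.

Here, though, calcium concentration is my horizontal axis, and pH has to stay fixed. Leaving calcium out of a recipe does not define how much surrounds the cells. The tissue may contribute some, although that is unsettled, and an unbuffered bath gives me no control of pH in any case. The calcium and buffer are therefore doing jobs that my question requires.

I will make the standard HEPES solution at each of the three calcium concentrations and adjust it to pH 7.4 at the working temperature. Strips from each mouse will be shared among the concentrations and filmed at matching times. The lab's usual solution stays.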